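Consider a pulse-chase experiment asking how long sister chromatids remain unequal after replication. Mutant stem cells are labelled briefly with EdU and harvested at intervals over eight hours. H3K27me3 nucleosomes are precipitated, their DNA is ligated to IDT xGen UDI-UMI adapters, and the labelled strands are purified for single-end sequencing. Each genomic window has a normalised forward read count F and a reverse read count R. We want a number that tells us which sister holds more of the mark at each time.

Begin with the molecules. Let P and M be the amounts of marked chromatin whose nascent strand is forward and reverse, respectively. The partition we want is (P − M)/(P + M).

DNA grows from 5′ to 3′, so a rightward fork makes its leading strand as the forward strand. Leading bias therefore makes this quantity positive right of an initiation zone and negative left of it.

Now connect molecules to reads. Generic adapter geometry suggests F = P and R = M. With xGen UDI-UMI adapters, however, SCAR-seq is reported to read the nascent strand's complement, so R = P and F = M. Substitution gives

**partition = (R − F)/(R + F).**

This is the usual score multiplied by −1, at every chase time, provided that software has not already swapped the strands. The usual score would show the right decay on the wrong sister.

The substitution is a reported premise, whose mechanism is unexplained. Test it by processing freshly labelled H4K20me2 chromatin from MCM2-2A cells identically. It must favour the leading strand, or the sign is inverted.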